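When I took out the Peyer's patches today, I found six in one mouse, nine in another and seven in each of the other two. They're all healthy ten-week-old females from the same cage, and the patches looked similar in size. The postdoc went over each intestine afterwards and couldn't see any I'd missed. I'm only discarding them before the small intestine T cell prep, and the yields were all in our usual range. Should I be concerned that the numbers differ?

No, six to nine Peyer's patches is normal for a mouse small intestine. The number is largely set before birth and varies between individuals, even inbred cage mates. With healthy mice, a second check by the postdoc and your usual yields, there's nothing to troubleshoot, and you can use all four preps.

For next time, keep the same routine:

1. Remove the patches before opening the gut, when they're easiest to see as pale bumps on the side opposite the mesentery.
2. Check the whole length instead of stopping at an expected number, and look especially carefully at the distal ileum, where they tend to be closer together.
3. Keep the tissue cold and moist, and snip each patch off with a small margin, so that its lymphocytes don't end up in your prep.

You don't need to adjust your T cell yields for the patch count, since the few extra snips remove very little of the intestine.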